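A pharmacologist would naturally assume that mutating the surface where two BRAF kinase molecules pair leaves the drug pocket alone. Yet the R509H mutation weakens binding of certain inhibitors, probably because the two sites change shape together. A lost drug response may then be attributed to lost pairing when less drug is bound.

In general, a mutant's silence is informative only if the rest of what it needs to respond is working.

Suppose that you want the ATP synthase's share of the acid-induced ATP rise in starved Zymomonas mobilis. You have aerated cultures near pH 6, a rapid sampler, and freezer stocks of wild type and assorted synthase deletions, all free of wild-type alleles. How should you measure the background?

Deleting F1 is the counterpart of breaking the pairing surface, and general ATP production is the counterpart of drug binding. The starved F1 deletion stays flat after acid, but also makes ATP poorly from glucose, which bypasses the synthase. Subtracting it risks overestimating the synthase's share. The FO deletion uses glucose normally and keeps a smaller acid response. Both behaviours are unexplained, and whereas weak binding may be overcome with more drug, here you must select a usable strain.

1. Starve wild type and both deletions for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
2. Split each batch, in 10 mM phosphate, among HCl sufficient for a 3.5-unit drop, a mock pulse and 5 mM glucose.
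3. Calculate ATP rises per biomass, less the mock's change.
4. Reject as background any mutant whose glucose response is well below wild type.
5. If a mutant remains, subtract its acid response from wild type's for a provisional estimate, and report its own rise as unexplained.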